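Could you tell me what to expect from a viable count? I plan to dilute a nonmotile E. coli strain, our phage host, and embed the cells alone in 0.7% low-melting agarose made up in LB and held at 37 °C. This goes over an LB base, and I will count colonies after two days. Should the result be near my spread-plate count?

People usually fear scalding the cells, but agarose held at 37 °C cannot do that.

Your plates do resemble a troublesome kind, in which the thing counted is buried in a firm gel. If it has to travel to make a visible mark, the gel probably hinders it. That is the likely reason why phage plaques can be half as wide, and fewer, in agarose than in equally dilute agar, and why plaque assays should start with 0.3% agar and a check that counts have plateaued.

That problem needs a particle that must move from cell to cell, and you are plating none. Each bacterium divides where it lies, fed by small nutrients that pass readily through the gel. Expect compact, buried colonies in about the same numbers as on spread plates. Pour the agarose as planned, and count plates bearing 30 to 300 colonies.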